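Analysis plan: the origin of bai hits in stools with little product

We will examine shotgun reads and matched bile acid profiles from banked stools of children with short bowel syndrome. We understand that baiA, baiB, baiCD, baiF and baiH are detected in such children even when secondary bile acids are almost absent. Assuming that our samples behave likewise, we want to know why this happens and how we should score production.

The cause is unsettled, and we will examine two possibilities. The five genes may collect reads from related enzymes in bacteria that lack the pathway. Alternatively, real carriers may be too rare or inhibited to make much product, while the search misses their remaining genes. Under either account, counting agreeing genes would misclassify non-producers.

First, we will search all reads at 80% identity against Bai proteins from diverse carriers, including Eubacterium sp. c-25, Dorea sp. AM58-8, Clostridium scindens and uncultured Oscillospiraceae (CAG:103 and UBA11811). Narrow references would make absences unreliable. We will not seek sensitivity simply by weakening the threshold, since that can recruit baiE-like genes from outside complete operons.

Second, we will cross-tabulate every gene with measured production, ensuring that non-producers are represented. We expect the five genes in nearly all stools, and baiE, baiG and baiI only in those rich in secondary bile acids.

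Third, to address the cause, we will extract the reads assigned to the five genes from each baiE-negative sample. We will search them against a broad protein database that also contains all our references, recording the best match's enzyme, organism and identity, along with coverage. Reads that best match other enzymes in non-carriers will point to cross-matching. Reads that closely match true carriers at low coverage will suggest that baiE was missed for lack of depth. We will report this by gene and by sample, allowing for both patterns.

Finally, we will evaluate baiE as our first candidate for scoring production. Because carriers differ in gene content, baiG and baiI will add support, but their absence will not overturn a call. We will adopt the baiE rule if it tracks the bile acid profiles, and otherwise score production from the profiles themselves.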